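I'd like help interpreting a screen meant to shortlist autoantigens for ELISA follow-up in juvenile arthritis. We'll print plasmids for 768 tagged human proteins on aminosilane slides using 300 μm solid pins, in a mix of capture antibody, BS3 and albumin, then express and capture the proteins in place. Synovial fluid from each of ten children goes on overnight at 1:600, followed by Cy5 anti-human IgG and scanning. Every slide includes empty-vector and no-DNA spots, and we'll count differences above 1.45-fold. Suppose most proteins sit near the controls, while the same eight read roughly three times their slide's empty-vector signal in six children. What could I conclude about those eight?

If I imagine all eight failing in ELISA despite clean controls, I first look at what those controls cannot see: how much material was printed, expressed and captured at each of the other spots. Pin delivery and protein yield both vary. But random variation would have to triple the signal at the same eight positions on six slides while leaving most of the other 760 near baseline. That is very unlikely. Such noise matters much more for a borderline 1.45-fold result.

A consistent printing difference is harder to exclude. Eight wells might deposit extra DNA or capture antibody, attracting IgG from children who react to those materials. Yet the control spots share the printing mix, and the empty-vector spots also carry DNA, so these eight would need roughly three times the usual load. With most proteins sitting near the controls, that seems unlikely too. I would glance at whether the hits share a pin or follow one another in print order, and compare empty-vector with no-DNA spots for evidence of DNA binding.

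Could the proteins themselves bind the secondary antibody, or IgG indiscriminately? I would then expect them to light up in all ten children. A signal in only six favours something that differs between the fluids, although I would check that the other four slides aren't simply dim and that no hit is an immunoglobulin or Fc receptor.

I would conclude that the eight are credible candidate autoantigens, recognised by synovial IgG in six of these ten children, and take all of them to ELISA. The threefold signal supports that shortlist, though it doesn't rank antibody concentrations across different proteins. Whether the antibodies are specific to juvenile arthritis or made in the joint is a follow-up question, requiring comparison children and paired plasma.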